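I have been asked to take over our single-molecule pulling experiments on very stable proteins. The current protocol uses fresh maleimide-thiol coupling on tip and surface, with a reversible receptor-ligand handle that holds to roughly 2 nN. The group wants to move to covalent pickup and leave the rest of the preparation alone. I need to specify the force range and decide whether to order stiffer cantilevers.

The maleimide anchors will now have to bear the full load the first time they are stretched. Until now, the handle has let go and allowed them to be reused, particularly on the tip. Stretching encourages the succinimide ring to hydrolyze into a stronger open form, so our best forces probably depend on that history. I therefore cannot treat 2 nN as a floor simply because the handle becomes covalent. I should plan for less, and our present cantilevers will do.

First I will write down every link and mark which adducts remain untreated. Then I will pilot both handles, keep single tethers with correct fingerprints, and compare medians and upper percentiles at similar loading rates. The evidence is too thin to predict the size of any drop.

If reach matters most, I will recommend staying reversible. Otherwise I will try another anchor chemistry or mild alkaline hydrolysis at both ends, checking that the protein survives. Improved forces from the same construct after hydrolysis would support my reasoning.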